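In at least one secretory protein, changing the three residues between the signal peptide cleavage site and an N-glycosylation sequon to Glu-Glu-Glu prevents glycosylation, although the sequon is intact and the signal peptide is still cleaved. This happens when the export motif of Cab45 is replaced and the protein is translated in vitro with semi-permeabilized human cells. The mutant runs below wild type, level with a glycan-free Asn-to-Gln version. If you assume that an intact sequon guarantees a glycan, you can misassign bands or blame the motif for an effect of glycan loss.

Acidity is a possible but unproven cause. Replacing the native residues could instead alter the timing or exact site of cleavage, leaving the sequon poorly accessible regardless of charge. Results differ between labs, so check your own mutant.

1. By default, compare intact and mutant motifs in the same glycan-free background, such as Asn-to-Gln, before attributing a defect to the motif. In Cab45, the motif mutation still disrupts binding to the export receptor SURF4 when neither version carries the glycan.
2. If you translate in vitro, interpret the protease-protected bands, which represent membrane-enclosed protein. A workable recipe, on ice, is 0.5 mg/ml proteinase K for 1 hour, 250 U/ml benzonase for 10 minutes, then 6.25 mM fresh PMSF for 3 minutes. Dilute 1:10 in 1% SDS with 100 mM Tris, then alternate heating at 95°C and vortexing for 3 minutes. Include an untreated sample.
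3. Run wild type and mutant with and without PNGase F on one long gel, and confirm that digestion lowers wild type. If both drop equally, the mutant keeps its glycan. If the mutant drops less or not at all, and the digested bands line up, it is cleaved but lacks a glycan.
4. If the bands remain ambiguous, a workable approach is to add Asn-to-Gln versions of wild type, the motif mutant and a cleavage-blocked protein. A cleaved mutant lacking the glycan matches its own Asn-to-Gln version and runs below the cleavage-blocked one. For a protein near 45 kDa, let the 17 or 26 kDa marker run off the gel.

Glycan loss is not a general consequence of nearby acidic residues. Growth hormone starting Glu-Glu-Thr keeps its glycan at an engineered position-four sequon in human cells, and an acidic residue just before the sequon increases glycosylation by one trypanosome enzyme. Motif-mutant Cab45 reportedly also runs faster in intact cells, so check there too. For other proteins or substitutions, allow for either outcome. If your mutant keeps its glycan, compare it directly with wild type. Otherwise, keep both in the glycan-free background.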